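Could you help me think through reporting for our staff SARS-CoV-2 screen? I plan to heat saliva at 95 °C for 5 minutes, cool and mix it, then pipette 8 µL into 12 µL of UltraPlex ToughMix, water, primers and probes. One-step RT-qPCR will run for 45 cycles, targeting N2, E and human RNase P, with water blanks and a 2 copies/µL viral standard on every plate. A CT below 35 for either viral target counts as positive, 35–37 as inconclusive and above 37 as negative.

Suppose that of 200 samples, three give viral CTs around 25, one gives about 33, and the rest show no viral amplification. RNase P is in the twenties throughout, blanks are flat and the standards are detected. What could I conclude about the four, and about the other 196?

Saliva is viscous, so one concern is that inaccurate delivery could hide weak positives. Delivering 6 µL instead of 8 µL reduces template by a quarter and delays CT by about 0.4 cycle, while delivering 10 µL advances it by about 0.3. Moving a sample from 33 to beyond 37 would take roughly a sixteenfold loss. A 1–2 µL error therefore matters only at a cutoff or the detection limit, and no sample here was borderline. RNase P in the twenties throughout also argues against missed transfers.

Crude saliva could also inhibit the reaction or degrade RNA. The RNase P results make severe PCR inhibition unlikely, although the usual assay also amplifies human DNA and so does not prove RNA integrity. The standards show that reverse transcription and amplification worked at about 16 copies per reaction, assuming the same 8 µL input. Unless those standards were processed in saliva, sensitivity in specimens could be somewhat poorer, but modest losses would affect only very low viral loads.

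All four samples should be reported as positive for SARS-CoV-2 RNA, giving 2% positivity. The sample at 33 contains roughly 250 times less target than those at 25, but it meets the stated rule, and flat blanks with so many negative specimens argue against general contamination. Its CT alone cannot distinguish early from resolving infection or establish infectiousness. The other 196 should be reported as valid negatives, worded as "SARS-CoV-2 RNA not detected," with none inconclusive. That describes their saliva at collection and does not exclude very early infection or virus below the detection limit. Pipetting variation gives no reason to repeat them.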